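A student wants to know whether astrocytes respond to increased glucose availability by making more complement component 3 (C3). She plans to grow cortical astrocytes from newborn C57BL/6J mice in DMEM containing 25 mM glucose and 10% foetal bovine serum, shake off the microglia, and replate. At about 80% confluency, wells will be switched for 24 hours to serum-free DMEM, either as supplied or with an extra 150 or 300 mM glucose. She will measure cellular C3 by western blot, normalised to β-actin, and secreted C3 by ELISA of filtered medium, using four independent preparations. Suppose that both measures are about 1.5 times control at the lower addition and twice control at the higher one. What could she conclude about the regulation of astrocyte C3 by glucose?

She could conclude that these very concentrated glucose media increase cellular and secreted C3, but not that astrocytes regulate C3 in response to glucose availability. Osmotic stress could explain the whole result.

Each millimole of glucose per litre adds about one milliosmole per litre. DMEM is roughly 330 mOsm/L, so her additions take it to roughly 480 and 630 mOsm/L. Nearly doubling the osmolarity is a severe challenge. Cells initially shrink, activate stress pathways such as p38 and NFAT5, and can change their expression of inflammatory genes well within 24 hours. The control wells experience none of this.

Meanwhile, the additions probably provide little extra usable fuel. The control already contains 25 mM glucose, about five times the normal human blood level and far above that in brain extracellular fluid. Hexokinase is saturated at much lower concentrations, so raising glucose to 175 or 325 mM is unlikely to increase its metabolism much.

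The graded response does not separate the explanations, because osmolarity rises in step with glucose. Agreement between the blot and ELISA supports a real increase in C3, and four preparations support its reproducibility, but neither identifies the cause.

She should run parallel wells with 150 and 300 mM mannitol or L-glucose, confirm that osmolalities match, and check viability. A similar rise in C3 would point to an osmotic response, whereas a larger rise with D-glucose would support a glucose-specific contribution. To address availability more directly, she should adapt the cells to about 5 mM glucose and compare that with 15 and 25 mM, balancing osmolarity with mannitol.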